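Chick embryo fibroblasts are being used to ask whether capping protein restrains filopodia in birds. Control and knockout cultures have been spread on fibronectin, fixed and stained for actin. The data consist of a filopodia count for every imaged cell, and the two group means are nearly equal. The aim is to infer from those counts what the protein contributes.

Repeat the comparison on bare glass and poly-L-lysine alongside fibronectin. A count reflects both genotype and attachment, so the knockout effect on surface s is:

D(s) = mean knockout count on s − mean control count on s.

Strong adhesion can favor stress fibers and focal adhesions while suppressing the extra filopodia. Thus D(fibronectin) can be near zero even when D(glass) is large, and counting more fibronectin cells cannot reveal this. Estimate D(glass) − D(fibronectin), and likewise for poly-L-lysine. Clearly positive values indicate masking. The supporting evidence is limited and comes from mouse cells, so these differences are your check in chick.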